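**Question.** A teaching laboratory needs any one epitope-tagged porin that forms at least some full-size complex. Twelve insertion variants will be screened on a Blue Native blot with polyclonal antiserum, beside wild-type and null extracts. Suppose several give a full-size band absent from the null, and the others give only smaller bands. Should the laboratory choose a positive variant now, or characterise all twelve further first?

**Model answer.** The screen detects assemblies through antibody binding, which can fail where sites are disrupted or buried. Indeed, both polyclonal and anti-tag antibodies can miss a tagged porin's complete complex. Calling the negative variants defective would therefore require both probes and an independent test of function.

But no such claim is needed. Hidden sites can erase a band and cannot create a specific one. Some rejected variants may well assemble, yet only one success is wanted, and each positive qualifies. The laboratory should choose a variant with a clear full-size band and proceed, listing the others as "complex not detected".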